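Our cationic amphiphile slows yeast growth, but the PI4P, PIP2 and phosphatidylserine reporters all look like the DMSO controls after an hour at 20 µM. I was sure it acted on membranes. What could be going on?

It could still act on membranes. Those reporters show that their lipids are present and accessible to the probe, and they can look normal despite changes in packing, permeability or organelle function. I'd consider these causes, in order:

- It acts on internal membranes. Weakly basic amphiphiles collect in vacuoles and endosomes, so check FM4-64 trafficking and quinacrine accumulation. Permanent cations favor mitochondria, which would show up as stronger inhibition on glycerol than on glucose.
- The imaged cells got too little. Dense cultures soak up amphiphiles, acidic synthetic medium limits uptake of amines, and pumps export them. Match the medium and density to your growth assay, keep compound in the mounting medium, and try pH 7 buffer or a pdr5Δ strain.
- It changes plasma membrane charge or permeability. A charge sensor such as GFP fused to the K-Ras tail may move when headgroup reporters don't. Propidium iodide will reveal gross leakage.
- It inhibits ergosterol synthesis. Many lipophilic amines block Erg2 or Erg24, which takes a few generations to matter. Sterol GC-MS after about six hours would show this.

The quickest way to narrow it down is one growth plate with twofold dilutions from 100 µM, comparing glucose with glycerol, pH 5 with pH 7, and wild type with pdr5Δ. Then image at one and four times the IC50 after 5, 15, 60 and 240 minutes, since an hour can miss both transient and slow responses. Run FM4-64 and propidium iodide in separate wells. Leakage within minutes points to the plasma membrane, while abnormal vacuoles in intact cells point inward.

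Measure the ratio of membrane to cytosolic fluorescence, because partial loss is easy to miss by eye. Ten to twenty minutes in glucose-free medium with 10 mM each of azide and 2-deoxyglucose should confirm that your phosphoinositide reporters can move. Even then, a tandem PH probe may outcompete a compound that binds PIP2. If the other leads fail, lower PIP2 partway with galactose-induced, myristoylated PI3K p110α, and see whether your compound reduces labeling more than in a kinase-dead control.

If everything stays normal, select resistant mutants in a pump-deficient background and sequence them, which can also uncover a protein target.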